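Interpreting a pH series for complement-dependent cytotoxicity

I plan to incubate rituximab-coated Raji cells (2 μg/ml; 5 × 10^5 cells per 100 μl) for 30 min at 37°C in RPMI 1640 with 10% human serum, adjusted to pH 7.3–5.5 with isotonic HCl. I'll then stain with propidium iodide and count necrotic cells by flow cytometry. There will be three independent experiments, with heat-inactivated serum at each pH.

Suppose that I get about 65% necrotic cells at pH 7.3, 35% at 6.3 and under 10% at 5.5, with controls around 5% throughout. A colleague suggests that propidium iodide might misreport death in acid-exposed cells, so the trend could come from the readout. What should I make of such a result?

Propidium iodide is a permanently charged dye that is excluded by intact membranes and fluoresces brightly once it enters a damaged cell and intercalates into nucleic acid. Neither its charge nor the structure of double-stranded DNA changes appreciably between pH 7.3 and 5.5. Dead cells also typically stain tens to hundreds of times more brightly than live ones.

For the readout to create your trend, acid would have to dim most of the dead cells enough to move them into the live gate. Even a twofold loss of brightness would leave them clearly positive. The opposite error, acid letting dye into otherwise healthy cells, would raise the counts at low pH, and your steady 5% controls show that this is not happening.

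I would therefore take the result as real inhibition of complement-dependent cytotoxicity. With background subtracted, killing falls from about 60 percentage points at pH 7.3 to 30 at pH 6.3 and fewer than 5 at pH 5.5. That is about 50% inhibition and more than 90% inhibition, respectively.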